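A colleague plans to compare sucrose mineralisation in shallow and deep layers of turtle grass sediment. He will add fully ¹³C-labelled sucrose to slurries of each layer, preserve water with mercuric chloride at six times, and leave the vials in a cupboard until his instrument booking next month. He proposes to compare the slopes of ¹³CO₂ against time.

His slopes would include anything respired in the cupboard. Even with nominally ample mercury, such samples sometimes display signs of unfinished metabolism. He should confirm each vial's dosing and mixing, and immediately freeze a paired portion at −20 °C at all six times, beginning at zero, for sucrose analysis. Others have done this, though how much it improves on poison alone is untested. Twelve times the moles of sucrose lost is his ceiling for inorganic ¹³C above natural abundance. He should set aside and report every vial exceeding it beyond measurement error.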